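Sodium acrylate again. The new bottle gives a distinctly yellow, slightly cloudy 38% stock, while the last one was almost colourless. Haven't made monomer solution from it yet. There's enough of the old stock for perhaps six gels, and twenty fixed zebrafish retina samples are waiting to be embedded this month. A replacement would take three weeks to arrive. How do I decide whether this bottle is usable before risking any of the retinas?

Cast test gels from the new bottle, and let their performance decide. A faint yellow tint is often harmless, but distinct yellow with cloudiness suggests impurities or polymer, so I'd order a replacement today.

1. Check that the stock has fully dissolved at room temperature, then spin or filter it at 0.22 µm. A substantial pellet is a bad sign, and clearing it doesn't prove the stock is good.
2. Make small monomer batches from old and new stock, with everything else identical, including fresh APS. Cast two or three new blanks and one old, or use your previous records to spare the old stock.
3. Take them through your full denaturation or digestion and water changes. I'd accept gels that set on time, stay clear, lift without tearing and expand to within about 5 to 10% of your usual factor.
4. If they pass, embed a spare piece of fixed tissue and check staining and retinal layers, or other familiar anatomy, before committing real samples.

If it fails, borrow some acrylate, or make it by neutralising acrylic acid with sodium hydroxide on ice in a fume hood, and test that likewise. Otherwise, put three or four retinas in each old-stock gel, if they fit, and hold any remainder in PBS with 0.02% azide at 4 °C. Spread experimental groups evenly across batches.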